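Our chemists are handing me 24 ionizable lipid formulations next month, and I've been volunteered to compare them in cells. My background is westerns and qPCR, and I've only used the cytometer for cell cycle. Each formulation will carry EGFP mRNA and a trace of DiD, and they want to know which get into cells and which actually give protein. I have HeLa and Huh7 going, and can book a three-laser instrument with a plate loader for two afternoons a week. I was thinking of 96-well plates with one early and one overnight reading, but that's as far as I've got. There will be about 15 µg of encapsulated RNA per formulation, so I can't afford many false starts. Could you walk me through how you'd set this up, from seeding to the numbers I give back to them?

I'd run three doses in both lines, reading DiD and EGFP at 4 and 24 hours, and repeat it in three separate weeks. Single wells at 10, 30 and 100 ng RNA fit all 24 formulations plus controls on one plate per line and time point. That uses under 1 µg per formulation per run, including overage.

Book consecutive afternoons, and ask now for a benchmark LNP, such as SM-102, with and without DiD. Rehearse with it to check that your doses don't saturate.

- Seed about 10,000 cells per well in 100 µL the day before. Fill spare gaps between wells with PBS, and change the layout each run.
- Dose by encapsulated RNA in complete medium. Keep one serum lot, since uptake depends largely on its ApoE.
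- Include untreated, vehicle and benchmark wells on every plate. For compensation, use DiD-free EGFP particles, DiD particles with nonfluorescent cargo, and heat-killed cells with DAPI.
- Wash twice, detach with 30 µL trypsin, and add 120 µL cold PBS with 2% serum, 2 mM EDTA and DAPI. Pipette well, as Huh7 cells clump.
- Read DAPI off the violet laser, EGFP off blue and DiD off red, using log scales rather than your linear cell cycle settings. Keep the brightest benchmark on scale and aim for 5,000 live singlets, allowing about an hour per plate.
- Compare scatter with untreated wells. Within hours, LNPs can produce damaged cells with lower forward scatter that carry particles but barely express. Gate these separately, counting only DAPI-negative cells in the main population as live. If they appear in rehearsal, check them in spare wells with propidium iodide and violet-excited Annexin V, in calcium binding buffer without EDTA or DAPI.

Give the chemists viability, cell counts and the low-scatter fraction with its DiD and EGFP. For live cells, give percent EGFP positive (gated at 0.5% of untreated), and background-subtracted median DiD and EGFP relative to the benchmark. Plot 24-hour EGFP against 4-hour DiD at an unsaturated dose. High DiD with little EGFP suggests poor endosomal escape or damaged RNA, provided those cells fall in the healthy scatter population, though DiD also counts surface-bound particles.

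Measure each formulation's DiD fluorescence in detergent on a plate reader and correct for dye per ng RNA, or brighter batches will look like better uptake. Spend the leftover material on full dose curves for the best five.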